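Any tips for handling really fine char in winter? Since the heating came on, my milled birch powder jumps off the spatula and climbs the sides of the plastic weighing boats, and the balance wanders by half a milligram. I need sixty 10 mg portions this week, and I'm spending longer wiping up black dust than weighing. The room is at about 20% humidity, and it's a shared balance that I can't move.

That's static, and the quickest fix is to swap the plastic boats for small aluminum pans or foil cups and use a metal spatula. Plastic holds its charge at 20% humidity, which both throws the powder around and pulls on the balance. Set the cup directly on the metal balance pan and handle it with metal tweezers. Wear cotton rather than fleece, and use an antistatic wrist strap or touch grounded metal before starting.

Keep a small working supply in a metal tin and let it rest overnight, since milling and shaking both charge it. If it still jumps, borrow or buy a benchtop ionizer and give the powder, cup and receiving tube several seconds in front of it. Choose a fanless one so it doesn't scatter the char. A humidifier bringing the room to 40 to 50% also helps, if the other users agree, but keep dried char covered because it picks up moisture.

For sixty portions, don't chase exactly 10.0 mg. If your method allows, accept 9 to 11 mg, record the actual mass, and adjust the calculation or liquid volume. Tip each portion into its vessel and reweigh the cup so you know what was delivered. Try one loaded cup several times first to check that the drift has gone. A balance reading to 0.1 mg limits you to roughly 1 to 2% at this mass, so find a five-place balance if you need better.

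If the char is going into water anyway and prewetting is acceptable, you could skip most of the weighing by making a 10 mg/mL slurry and taking 1 mL portions with a wide-bore tip while stirring. Dry and weigh a few from the start and end to check delivery.

Do any bulk transfers in a hood, and work over a tray at the balance. A damp wipe picks up spills without sending the dust back into the air.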